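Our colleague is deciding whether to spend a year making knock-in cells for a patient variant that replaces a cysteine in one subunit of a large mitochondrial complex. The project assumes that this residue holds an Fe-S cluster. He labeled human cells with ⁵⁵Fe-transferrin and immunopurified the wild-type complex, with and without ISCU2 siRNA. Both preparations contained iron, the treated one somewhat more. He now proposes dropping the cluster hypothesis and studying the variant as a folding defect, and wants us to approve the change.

The extra iron appeared in cells lacking a core assembly factor, and such cells are known to overload their mitochondria with iron. The surplus probably forms aggregates that purify along with big complexes. When a real signal is only about three times background, tripling that background hides even total cluster loss. His result cannot justify changing the project, and neither background subtraction nor a positive-control pull-down would reliably rescue it.

The decision should wait for the following experiment, in which the second and third steps matter most.

1. Place an inducible tag on a subunit that supplies no ligands. Put the same tag on an unrelated mitochondria-targeted protein to define background.
2. Knock down the suspected ligating subunits instead of ISCU2, covering every cluster in the particle, alongside a nontargeting control. This can remove the binding sites without provoking iron uptake. Transfect twice, three days apart, start labeling on day three, induce on day four, and collect on day six.
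3. Measure ⁵⁵Fe per milligram of lysate protein. Proceed only if the conditions are similar.
4. Purify the complex and divide resin counts by input protein. Specific binding should exceed background and sink toward it after knockdown.
5. Blot for the bait and its partners, since losing a subunit may disrupt assembly.
6. Restore the depleted subunit with RNAi-resistant wild-type or patient-variant constructs, and measure function and assembly. A failure of the variant counts only if it is expressed and the wild type rescues.

Specific iron binding together with a requirement for that cysteine would give him reasonable grounds for the knock-in. Cluster type would still need structural or spectroscopic evidence. A drop after ISCA2 depletion would not settle it, because late factors can affect a complex indirectly.

The evidence for this artifact is limited, and experience varies among labs. He should find out whether ISCU2 siRNA raises lysate iron and control-resin counts in his own line.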